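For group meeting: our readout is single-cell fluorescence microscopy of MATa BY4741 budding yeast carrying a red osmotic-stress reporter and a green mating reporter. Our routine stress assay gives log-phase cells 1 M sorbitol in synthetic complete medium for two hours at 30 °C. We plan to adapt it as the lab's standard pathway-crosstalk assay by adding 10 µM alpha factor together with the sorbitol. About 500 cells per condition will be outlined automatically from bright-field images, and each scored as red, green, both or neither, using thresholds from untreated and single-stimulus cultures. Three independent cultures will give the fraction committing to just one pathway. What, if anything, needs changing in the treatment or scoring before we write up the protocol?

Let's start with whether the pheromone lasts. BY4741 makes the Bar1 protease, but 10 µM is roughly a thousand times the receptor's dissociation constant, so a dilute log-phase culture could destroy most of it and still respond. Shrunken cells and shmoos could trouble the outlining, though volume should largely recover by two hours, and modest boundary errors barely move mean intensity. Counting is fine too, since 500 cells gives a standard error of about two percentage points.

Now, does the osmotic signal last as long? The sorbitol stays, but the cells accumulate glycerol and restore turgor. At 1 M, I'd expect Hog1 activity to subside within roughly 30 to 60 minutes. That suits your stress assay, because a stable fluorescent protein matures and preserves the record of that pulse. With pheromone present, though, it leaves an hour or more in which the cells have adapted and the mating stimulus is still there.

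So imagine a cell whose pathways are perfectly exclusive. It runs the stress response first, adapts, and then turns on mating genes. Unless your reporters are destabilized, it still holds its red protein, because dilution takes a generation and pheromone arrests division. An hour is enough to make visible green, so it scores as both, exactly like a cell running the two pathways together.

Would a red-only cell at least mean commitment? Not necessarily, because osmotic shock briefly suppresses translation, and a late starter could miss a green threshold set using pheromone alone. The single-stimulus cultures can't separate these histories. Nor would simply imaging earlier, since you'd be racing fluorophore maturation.

There's one more history that could end in a red-only cell, which is that it died. Your routine assay shows that sorbitol is tolerable, but says nothing about sorbitol in a cell that's also rebuilding its wall to mate. Bright-field outlining won't reliably reject a corpse, and one that glows red and never turns green would look perfectly committed, however long you watched.

Nothing in your setup lets me calculate how often that happens. What the small amount of experimental data suggests is that this pairing is surprisingly lethal, with roughly a third of cells dying in two hours, and that dead cells can fluoresce misleadingly in the red channel. Swapping sorbitol for KCl usually leaves the great majority alive, though why is still an open question.

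I'd make the standard treatment 0.75 M KCl with 10 µM alpha factor. Include a viability stain that you can read separately from red and green, drop the dead cells from the score, and report their share for each condition. That also checks the choice of salt in your own strain. Then describe the result as which reporters living cells have expressed by two hours, since an endpoint can't establish their order or permanence.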